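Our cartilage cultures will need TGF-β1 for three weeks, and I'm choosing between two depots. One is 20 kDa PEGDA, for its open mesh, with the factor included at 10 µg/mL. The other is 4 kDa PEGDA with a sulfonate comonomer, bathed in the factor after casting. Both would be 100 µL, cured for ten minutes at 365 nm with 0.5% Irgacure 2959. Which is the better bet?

Before comparing meshes, ask when the protein arrives. In the first design, a minute quantity is already there during crosslinking. Whatever a reaction ruins or anchors cannot be recovered by widening the exits, and with a minute load that may be most of it, however well concentrated proteins perform.

Light plus this initiator can erase TGF-β1's ELISA signal, probably through radical attack. Even from 20 kDa PEGDA, expect less than a tenth to be detected in the medium over the first ten days. Poor cartilage formation would then look like a failure of sustained dosing that the cells never received.

Choose the second depot, because it spares the dilute factor the cure. Use 10% PEGDA with 5% 3-sulfopropyl acrylate potassium salt, wash the blank gels for five days in PBS, then sterilise and rinse three times. Bathe each in 500 µL of factor, initially 2 µg/mL, for 24 hours at 37 °C. This charged gel sustains IL-4 release for weeks, but that is unproven for TGF-β1. Run a three-week pilot at your real dose, and test late samples on cells beside concentration-matched fresh factor.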